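Any rule for picking out one population may pick out others that nobody thought to examine.

Fly geneticists use a driver called VGAT-Gal4 to silence genes in GABA-releasing neurons. In larvae it also reaches the cells that make insulin, so a change in body size may be blamed on neurons that had little to do with it.

Zebrafish researchers collect rare cells from whole larvae by their fluorescence. Pancreatic cells can slip in, possibly through their own glow, and their digestive enzymes then head the list of supposed markers. Both errors give the target someone else's properties.

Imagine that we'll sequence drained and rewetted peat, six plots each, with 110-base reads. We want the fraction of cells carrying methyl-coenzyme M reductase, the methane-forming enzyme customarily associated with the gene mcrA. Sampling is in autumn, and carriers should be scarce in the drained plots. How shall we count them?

Custom would have us apply one criterion to thousands of uncharacterised species, and when targets are rare, even occasional mistaken admissions can outnumber them. Our search would be the cell sorter, and similar fragments from other genes the pancreas. Drained peat would look too rich in carriers, and rewetting too weak.

I can't tell you that mcrA does this. But phnJ, the standard marker of ocean C-P lyase, can give tenfold more carriers than an indispensable partner, and a reversed trend, even in curated, tuned searches. Misassigned reads are the likely reason.

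We can't stain our reads, so we'll ask the other subunits. Count mcrA, mcrB and mcrG against universal single-copy genes, allowing for length and extra copies. Search any excess reads against a general protein database, and require matching abundances, taxa and rewetting responses before quoting one prevalence.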